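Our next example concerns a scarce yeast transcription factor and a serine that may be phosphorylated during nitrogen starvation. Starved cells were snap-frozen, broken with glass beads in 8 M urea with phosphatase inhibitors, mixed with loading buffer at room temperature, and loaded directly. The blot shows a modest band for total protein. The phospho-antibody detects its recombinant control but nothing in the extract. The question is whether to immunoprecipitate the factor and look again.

When would we hesitate to enrich? We would hesitate if the cells had been heated in SDS, because there is limited evidence that this can wipe out a phospho-specific band while leaving total protein detectable. We would then compare that extraction with unheated bead lysis of the same culture.

But look at how this sample was made. It was broken with beads in urea and reached the gel without heating. There was no hot extraction to blame, so go ahead with the immunoprecipitation. A scarce protein, phosphorylated on only some of its molecules, can easily fall below detection in whole extract.

Start with more cells, and dilute the urea to a level your capture antibody tolerates, keeping everything cold and the inhibitors present. Pull down the factor with the antibody against total protein, then probe for both forms. Carry a viable mutant lacking the serine alongside to check specificity. If a band appears only in wild type, you have evidence for phosphorylation. Otherwise, report it as undetected under these conditions, and consider other starvation times.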